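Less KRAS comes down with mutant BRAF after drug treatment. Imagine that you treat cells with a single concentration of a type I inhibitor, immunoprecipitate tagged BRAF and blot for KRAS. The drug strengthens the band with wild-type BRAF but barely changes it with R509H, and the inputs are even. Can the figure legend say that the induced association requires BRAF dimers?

The blot alone cannot support that wording. A faint band could reflect lost dimers, less bound drug or both. Representative type I inhibitors bind purified R509H kinase domain about four to seven times more weakly than wild type, though how far this carries over to full-length BRAF in cells is unknown.

Compare your inhibitor's binding to the two kinase domains by tracer displacement. Measure tracer Kd for each, keep ligand depletion low and compute Ki = IC50 / (1 + [tracer]/Kd). Reduce the protein concentration if it is close to the IC50.

Then repeat the immunoprecipitation across a dose series, and measure dimerization of both variants at those doses. BRET between membrane-targeted kinase domains, after two hours of drug at 37 °C, is suitable.

If binding is weaker, begin by trying doses shown to saturate both variants in cells, then switch inhibitor or mutant. Claim support for a dimer requirement when binding is preserved and both induced dimers and induced association vanish. Until then, write only that R509H reduces the drug-induced association.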